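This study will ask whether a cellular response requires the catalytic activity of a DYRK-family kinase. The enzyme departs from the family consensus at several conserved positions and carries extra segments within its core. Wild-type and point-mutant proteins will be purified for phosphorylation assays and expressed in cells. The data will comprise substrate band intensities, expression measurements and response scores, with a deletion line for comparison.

Inactivity will be assigned from biochemical measurements alone. Although precedent is slim, the customary β3 lysine-to-alanine mutant can be both half active and strongly dominant negative, while weaker enzymes leave cells unaffected.

We will compare it with activation-loop tyrosine, atypical loop-residue and catalytic-aspartate mutants in replicated, linear reactions containing equal enzyme, imaged without saturation. After subtracting mock-purification signal from every value, we will express each mutant as a percentage of wild type. A well-behaved mutant close to background will become the inactive control. Activity, expression and response will be reported together for every construct.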